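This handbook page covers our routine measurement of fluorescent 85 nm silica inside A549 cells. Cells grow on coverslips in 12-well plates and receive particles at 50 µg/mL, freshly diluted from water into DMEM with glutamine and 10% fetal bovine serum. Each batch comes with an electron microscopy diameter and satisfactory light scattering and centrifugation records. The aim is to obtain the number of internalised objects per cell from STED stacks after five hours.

Good suspension records can mislead when silica meets cells without serum, because large agglomerates may then form on membranes, saturate the detectors and prevent segmentation. Our exposure medium already contains 10% serum, so that cause is absent. Run the measurement as usual, with no change of medium.

1. Record the number concentration, so that batches can be compared. Use N = C/(ρπd³/6), with mass concentration C, electron microscopy diameter d and density ρ of about 1.8 g/cm³. Our dose gives close to 9 × 10¹⁰ particles/mL, which is a suitable level for counting.
2. Swap the growth medium for 1 mL of suspension per well. Keep this volume constant, because only a fraction of the particles, roughly a quarter, is expected to reach the cells.
3. Leave the plate for 5 hours at 37 °C under normal CO₂. Wash twice to remove free particles, then fix to stop uptake.
4. Take the customary look at the first coverslip while setting the excitation. It should show discrete spots, typically up to a few hundred per cell. Measure lactate dehydrogenase release in the saved medium, since uptake should be measured in cells with intact membranes.
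5. Scan each cell from bottom to top at about 30 nm per pixel and 130 nm per slice, including the membrane label. Fine sampling keeps neighbouring spots distinguishable.
6. Deconvolve to sharpen the signals, threshold by Otsu's method to remove background, and use watershed to separate touching spots. Score only objects lying entirely within the filled cell outline, which excludes those crossing the surface.
7. Enter the result as objects per cell in complete medium. At this diameter, most objects should be single particles. For wider objects of width w, list w/d, 0.91(w/d)² and 0.74(w/d)³ separately as chain, sheet and sphere estimates. Quote a range, because blur enlarges widths and bleaching removes dim signals.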